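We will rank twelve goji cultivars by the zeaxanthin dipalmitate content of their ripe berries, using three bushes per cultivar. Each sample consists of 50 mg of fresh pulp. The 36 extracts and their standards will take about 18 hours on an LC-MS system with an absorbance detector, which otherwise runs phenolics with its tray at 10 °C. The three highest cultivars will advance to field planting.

Our essential change is to run the tray at 20 °C. At the phenolics setting, this ester's signal can drop by about a tenth each hour, probably through crystallization, so the ranking could largely reflect queue position. Randomizing would only redistribute that loss.

Pulp will be extracted at 80 mg/mL in 2:1 ethanol:hexane, with 0.1% butylated hydroxytoluene providing oxidation protection. After water and hexane partitioning and a second hexane extraction, extracts will be dried under nitrogen and kept at −20 °C. Just before loading, each will receive 0.3 mL of methyl tert-butyl ether, then 0.6 mL of ethanol, and be filtered. Tenfold dilutions will keep the main peak within detector range.

Because solubility in our matrix is untested, the richest extract will first be injected hourly from loading for the entire batch duration, including dilutions. Regressing area on hours gives percent hourly drift as 100 × slope / intercept. A decline that reverses on warming and mixing will trigger further dilution and another test. Only then will we measure repeatability and rank cultivars.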